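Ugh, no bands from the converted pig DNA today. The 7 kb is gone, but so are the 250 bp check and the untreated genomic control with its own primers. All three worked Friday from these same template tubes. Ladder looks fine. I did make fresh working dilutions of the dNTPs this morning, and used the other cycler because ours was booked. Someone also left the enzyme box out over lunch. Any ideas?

The fresh dNTP dilution is my first suspect. Losing the untreated control too points to something shared by all the reactions, so your converted DNA is probably fine. Check the arithmetic and which stock you used: you typically want 200 µM of each in the reaction, and all four must be present if they come separately. A component left out of the master mix would look identical.

Next comes the other cycler. Read the actual program and run log, checking the heated lid, denaturation step and any hot-start activation, and look for evaporation in today's tubes. The enzyme is least likely, since most PCR polymerases tolerate a lunchtime on the bench.

To sort it out in one go, use the genomic control and spare your converted template. On your usual cycler, run one tube with today's dNTPs, one with Friday's or a known good mix, and one with good dNTPs and an enzyme that stayed frozen. Put a duplicate of the second tube in the borrowed machine. Whichever swap changes the result identifies the culprit, and if all four work, it was probably a setup slip.

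If none works, replace the buffer, water and primer dilutions, or borrow a working master mix. Once the control is back, rerun the 250 bp and 7 kb together.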